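Dear colleague,

A hasty reader would blame poor antigen presentation after Sec22b knockdown entirely on blocked delivery from the endoplasmic reticulum. But these dendritic cells can also lose endosomes carrying IRAP, an enzyme that presentation needs, possibly through misrouting. The usual markers look normal, so the intended route may get too much credit. Any targeted change can cause losses that routine controls miss. Now to your plan.

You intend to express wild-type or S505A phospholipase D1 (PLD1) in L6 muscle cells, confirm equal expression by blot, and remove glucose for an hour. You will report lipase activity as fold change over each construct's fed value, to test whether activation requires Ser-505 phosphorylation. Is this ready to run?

You are relying on one change to leave everything else intact, yet functions that share a structure often fail together. Your alanine is the knockdown, your blot the reassuring marker panel, and resting catalysis the overlooked loss. An inactive enzyme would add no response, and fold changes would disguise its failure as a need for phosphorylation.

So please add S505Q first. Alanine at this position reportedly kills basal activity, whereas glutamine prevents phosphorylation and leaves it intact. The evidence is slim and the reason unknown. Assay fed cells, subtract an empty-vector control, and proceed only with a mutant that matches wild type within replicate variation. Report absolute activities too. When you reach an untested site, build both replacements and choose by resting activity.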